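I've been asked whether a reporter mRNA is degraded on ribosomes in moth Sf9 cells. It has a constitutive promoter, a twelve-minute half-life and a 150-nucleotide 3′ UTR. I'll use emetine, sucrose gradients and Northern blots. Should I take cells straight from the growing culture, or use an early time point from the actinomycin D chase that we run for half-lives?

The usual fear is that shortened molecules won't separate from intact ones, but with so little UTR, losing part of the coding region should give a clear shift.

What bothers me is that the growing culture never stops making the thing whose destruction I want to watch. Whenever starting material is replaced as fast as it goes, and the intermediates are fleeting, a snapshot shows mostly starting material. Here fresh transcripts would dominate the blot, and I could dismiss decay on ribosomes just because its products were faint. In the chase, old transcripts enter decay with no new ones arriving, so fragments should take a larger share.

I'll use the chase, then, stopping transcription for about one half-life before freezing the ribosomes. That wait costs about half the full-length signal. I'll start with actinomycin D at 5 µg/mL for twelve minutes, add emetine to 100 µg/mL without washing, and harvest ten minutes later. Those doses come from Drosophila S2 cells, so the benefit in Sf9 needs checking. I'll confirm that actinomycin D leaves the polysome trace unchanged, run a six-minute interval and emetine alone alongside, and keep whichever gives the best ratio of fragments to intact mRNA with usable signal.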